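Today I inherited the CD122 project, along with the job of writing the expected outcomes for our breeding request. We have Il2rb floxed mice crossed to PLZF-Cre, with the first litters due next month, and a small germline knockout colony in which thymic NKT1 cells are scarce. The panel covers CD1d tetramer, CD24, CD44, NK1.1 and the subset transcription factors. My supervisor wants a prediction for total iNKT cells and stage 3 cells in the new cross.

I am tempted to copy in the germline phenotype, but that assumes CD122 vanishes as soon as PLZF appears. With this driver, excision is rare at stage 0, builds through stage 3 and never reaches every cell. Even excised cells hold on to some receptor. I will therefore predict roughly control-level numbers, stages and subsets, with less CD122 and Bcl-2 in deleted cells. Lower Bcl-2 need not cost cells, possibly because Bcl-xL sustains them.

That expectation rests on a single floxed allele, so I need to check ours. I will genotype sorted cells from each stage, separating CD122-bright and CD122-dim fractions to identify the deleted population. The number I most need is (deleted intensity − background) / (same-stage control intensity − background). Only if it approaches zero in most cells before NKT1 maturation will I switch to predicting depletion.

I will also request germline animals at four to six weeks, to limit confounding by autoimmunity, and check their conventional thymocytes. Normal conditional counts will mean only that the loss we achieved was tolerated.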